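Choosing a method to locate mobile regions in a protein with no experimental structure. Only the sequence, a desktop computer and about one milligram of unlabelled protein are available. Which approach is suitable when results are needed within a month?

I would combine an AlphaFold prediction with limited proteolysis, read out by gel and mass spectrometry. The model suggests where the mobile regions are, and the digest tests this within two or three weeks using about 200 micrograms.

Start by running ColabFold or the AlphaFold Server in a browser, plus a disorder predictor such as IUPred. Stretches with pLDDT below about 70 and high disorder scores are good candidates, and the predicted aligned error plot can suggest hinges between domains. Low confidence can also reflect few homologues, hence the experiment.

Digest the protein at about 0.5 mg/mL in a native buffer near pH 7.5, free of protease inhibitors, at room temperature. Try trypsin, chymotrypsin and proteinase K separately at 1:100 and 1:1000 protease to protein by weight. Take 3 microgram samples at 0, 5, 15, 30 and 60 minutes, including a control without protease. Stop each with PMSF and heat immediately in SDS buffer, because proteases can keep cutting as their substrate unfolds.

Repeat the conditions that give discrete early fragments, quench with acid, and send them for intact mass measurement to locate the cuts. Early cuts by different proteases in the same stretch are good evidence of mobility. Later cuts may follow from the first, and an uncut loop is not necessarily rigid.

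If a facility can fit you in and you can pay for it, hydrogen-deuterium exchange mass spectrometry is the better experiment. It needs no isotope-labelled protein, typically uses a few hundred micrograms, and reports protection across most of the sequence at peptide resolution. Enquire on day one, since the queue is usually the obstacle, and freeze half your sample in aliquots for it.

Residue-level NMR would normally require labelled protein, and desktop simulations sample too little to settle the question. Without any mass spectrometry, compare gel fragment sizes with the model and treat the locations as approximate.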